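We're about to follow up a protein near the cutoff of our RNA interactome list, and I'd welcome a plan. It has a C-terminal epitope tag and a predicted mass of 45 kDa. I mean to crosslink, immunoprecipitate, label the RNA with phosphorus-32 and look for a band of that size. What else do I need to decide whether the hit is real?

Above all, you need a tag blot of the radioactive membrane, so that you can evaluate every form of the protein. The bulk can be unlabeled while a little slower-running material carries the signal. How often is unknown, since this rests on Cyp4 alone and on gels that weren't measured.

1. Include untagged and no-UV samples. Accept a species if label lies on or just above it and vanishes in both.
2. Judge its abundance in no-UV input, because the pulldown can inflate its share.
3. For a labeled minor species, particularly below 45 kDa, compare immediate lysis in denaturant with progressively longer lysate incubations. If it builds up, handling is the likely cause. Keep the candidate, and see whether protease inhibitors or an N-terminal tag help.
4. If label has no corresponding tagged band, purify under denaturing conditions to test for another protein.

When an accepted minor species is also present on immediate denaturation, retain the hit as a candidate binding subpopulation and identify it. Avoid calling the 45 kDa form inactive, as it may merely label inefficiently.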